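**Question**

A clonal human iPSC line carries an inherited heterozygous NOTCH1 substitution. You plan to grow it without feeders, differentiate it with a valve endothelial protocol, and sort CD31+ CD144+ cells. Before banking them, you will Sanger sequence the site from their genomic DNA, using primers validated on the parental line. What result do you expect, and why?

**Model answer**

Stray feeder DNA is a familiar concern in stem cell genotyping, but these cultures contain no feeders.

A subtler issue is that the gate is broader than the protocol's name implies. When several cell types share the selection markers, a pooled measurement blends their properties. CD31 and CD144 admit vascular as well as endocardial cells, so an RNA profile would overstate vascular genes. That experiment would call for collecting LEPR+ CLDN5− cells, and avoiding NPR3 selection, which loses valve endothelium.

Blending distorts a result, however, only if the populations differ in what is measured. Here that is an inherited DNA sequence, which vascular, chamber and valve cells all receive from the same clone. Any mixture gives the same answer.

Sort on CD31 and CD144 as planned, and expect two overlapping peaks at the substituted base, matching the parental line.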